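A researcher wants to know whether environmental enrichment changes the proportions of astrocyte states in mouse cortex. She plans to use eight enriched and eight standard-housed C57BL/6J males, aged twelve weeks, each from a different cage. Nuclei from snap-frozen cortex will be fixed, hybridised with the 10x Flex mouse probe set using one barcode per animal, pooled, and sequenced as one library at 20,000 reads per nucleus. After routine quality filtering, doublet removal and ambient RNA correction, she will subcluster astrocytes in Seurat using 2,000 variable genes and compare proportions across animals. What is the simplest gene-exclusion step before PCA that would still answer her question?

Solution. A gene is worth excluding before PCA if it is likely to organise astrocytes by something irrelevant strongly enough to distort their proportions. The task is therefore to see whether any candidate meets that condition in this design.

Start with the customary mitochondrial, ribosomal and sex-linked lists. Nuclei carry little mitochondrial RNA, and quality filtering and ambient correction already address cytoplasmic contamination. Flex measures only targeted transcripts, and its standard panel largely omits ribosomal protein genes. All sixteen mice are male, so Xist and Y-linked genes cannot divide them by sex. These lists would remove little of consequence.

Next consider immediate early and stress genes. Warm enzymatic dissociation induces them, which often justifies removal in whole-cell experiments, but snap-freezing followed by nuclear isolation and fixation leaves little opportunity for that response. Expression of Fos and its relatives will mostly reflect the living animal. Since enrichment plausibly alters activity-dependent astrocyte states, deleting these genes could erase part of the effect being sought.

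Then consider what else travels with housing. Each mouse comes from a separate cage, so no shared cage can masquerade as treatment, and pooling into one library removes differences between sequencing runs. Each animal does have its own hybridisation and barcoded probe pool, which can introduce gene-specific offsets. However, each condition spans eight barcodes, so such offsets should mainly add variation between animals, and no standard exclusion list would identify them.

Finally, neuronal transcripts could leak into astrocyte profiles, perhaps differently after enrichment. Doublet removal and ambient correction already target this, and nothing stated suggests that they will fail. A blanket neuronal list would also discard genes that astrocytes really express.

The simplest adequate step is thus, with good confidence, to exclude no additional genes. She should select the 2,000 variable genes within the astrocytes, run PCA on them as they stand, and compare state proportions using the eight mice per group as the replicates.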